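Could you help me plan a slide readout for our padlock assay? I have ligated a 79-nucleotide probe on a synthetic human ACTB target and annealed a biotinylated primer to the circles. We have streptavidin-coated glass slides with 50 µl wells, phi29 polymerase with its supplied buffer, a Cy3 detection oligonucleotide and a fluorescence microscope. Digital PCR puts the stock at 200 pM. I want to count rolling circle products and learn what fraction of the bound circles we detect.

The most important step is to include 15% PEG 4000 during amplification. In the supplied buffer alone, products spread over streptavidin glass into faint, irregular shapes with several intensity peaks. Your software would miss some and split others. With PEG, you should get about one bright, round spot per captured circle. Compaction oligonucleotides give far fewer spots and add nothing useful alongside PEG.

1. Dilute the circles to span 1 fM to 10 pM in capture buffer, which is 5 mM Tris (pH 7.5), 1 M NaCl, 0.5 mM EDTA and 0.05% Tween-20.
2. Capture for two hours at 37 °C, save the unbound fraction and wash twice. Expect about half to bind. Do not dry the sample onto the slide, because nearly all of it would go undetected.
3. For each well, mix 15 µl of 50% PEG 4000, 5 µl of 10× phi29 buffer, 1.25 µl of 10 mM dNTPs, 1 µl of 10 U/µl phi29 polymerase and 27.75 µl of water.
4. Amplify for two hours at 37 °C, sealed and humidified, then wash twice. The spots keep their shape once the PEG is gone.
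5. Stain for ten minutes at 37 °C with 100 nM Cy3 oligonucleotide in capture buffer containing 10% dextran sulfate. Wash and image at least three fields at 20×.
6. Calculate total spots as mean spots per field × well area ÷ field area.
7. Measure input and unbound circles by digital PCR across the ligation junction. Your detected fraction is total spots ÷ (input − unbound), and it should approach one.

The dilution series should have a log-log slope near one until spots start merging. Because the 15% optimum rests on one slide type, compare 0, 10, 15 and 20% on yours for count, brightness and roundness. To report original ACTB copies, calibrate ligation and capture losses separately.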